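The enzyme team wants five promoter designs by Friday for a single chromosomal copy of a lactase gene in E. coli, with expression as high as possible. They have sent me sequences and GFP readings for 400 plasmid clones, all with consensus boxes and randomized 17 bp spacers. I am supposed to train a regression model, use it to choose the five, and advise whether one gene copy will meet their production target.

Both recommendations depend on what got into the training set. On a plasmid, most promoters of this type might be lost during cloning, including ones we'd want on the chromosome. My model would inherit a false ceiling, and its designs could copy motifs that survivors carry because they curb transcription. Cross-validation wouldn't warn me, since the held-out clones survived too. Nor would a weak ribosome binding site rule this out.

Before fitting, I'll request replicate builds of this library, a weak 15 bp spacer version, and a promoterless version, all with matched DNA and cells. I want the ratio of library to control colonies, plus several dozen sequences each. A yield gap beyond replicate variation, or motifs in excess of the promoterless frequencies, would suggest filtering.

This effect has a narrow evidence base, so if everything matches I'll go ahead. Otherwise, my five designs are provisional, and I can't declare one copy insufficient from this ceiling. I'd propose rebuilding at single copy, an unproven remedy, and train on that only if yield and composition come close to its controls.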